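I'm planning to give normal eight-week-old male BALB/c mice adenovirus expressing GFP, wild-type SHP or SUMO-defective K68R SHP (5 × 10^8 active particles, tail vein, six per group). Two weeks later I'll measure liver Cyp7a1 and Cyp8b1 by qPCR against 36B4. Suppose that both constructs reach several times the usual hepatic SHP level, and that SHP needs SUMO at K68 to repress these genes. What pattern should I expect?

Let's draw what each liver contains. With GFP we have the mouse's own SHP, with wild-type virus we have that plus several times as much functional protein, and with K68R we have it plus a similar excess of protein that cannot repress these genes.

Comparing a mutant with wild type is simplest in a knockout, where all the activity comes from the construct, so we should ask whether native SHP hides the difference here. It would have to be repressing both genes almost fully already. In normal mice on ordinary chow, however, Cyp7a1 and Cyp8b1 are well expressed and can fall much further when bile acid feedback increases. We therefore have room to see added repression. Lower bile acid synthesis may ease the native feedback and soften the effect, but is unlikely to cancel it.

Could K68R interfere with the native protein? If it occupied partners such as LRH-1 without repressing, transcripts could rise above the GFP level. That requires effective competition at the promoters, which doesn't follow simply from losing SUMO, so we can allow for a modest rise without predicting one.

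We also need the baseline to be comparable, because Cyp7a1 swings severalfold with time of day and feeding, and 36B4 won't correct that. Collecting all groups in the same window and feeding state deals with it.

We should expect wild-type SHP to lower both Cyp7a1 and Cyp8b1 relative to GFP, though not necessarily equally. K68R should leave both near the GFP level and clearly above the wild-type group. The mutant's defect will appear as a failure to add repression on top of what the mouse's own SHP already supplies.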